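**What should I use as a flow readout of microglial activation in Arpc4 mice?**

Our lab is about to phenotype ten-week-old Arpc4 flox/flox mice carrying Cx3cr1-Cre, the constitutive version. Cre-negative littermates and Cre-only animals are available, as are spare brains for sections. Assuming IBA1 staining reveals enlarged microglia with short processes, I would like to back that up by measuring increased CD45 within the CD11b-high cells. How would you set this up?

**Best answer**

The word "constitutive" is the important one, because it means your microglia lose the Arp2/3 actin-branching complex while they are developing. By adulthood in this cross, they are reactive but still CD45-low. A slight increase isn't ruled out, but their shape gives you no grounds to predict one. The conspicuous change is in CD11b, where a much dimmer population appears alongside the bright one. Starting from CD11b-high cells would throw that finding away.

Begin with a few mutants and both kinds of control, stained on the same day with the same antibody mix. Remove dead cells and doublets, and take everything CD45-positive. Use CD3 and CD19 to exclude lymphocytes, and Ly6C and Ly6G to exclude monocytes and neutrophils. Resist tidying the gate with the microglial markers P2RY12 or TMEM119, as both go down in these mutants.

Most importantly, plot CD11b against CD45 with nothing trimmed from the bottom of the CD11b axis. The first thing I would try for finding background is your full mix minus the CD11b antibody.

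Let that plot set the analysis. If the mutants have a dim population that controls lack, give the percentage and marker intensities of each population for every mouse. If they have none and fit inside the usual CD45-low, CD11b-high gate, use it. If CD45 does climb, extend the gate and establish what those cells are.

Then turn to the spare brains. Co-stain IBA1 with the nuclear marker PU.1 to make sure IBA1 finds the cells in mutants and controls alike. If it doesn't, try PU.1-positive cells within the brain tissue itself as your first alternative. Score CD11b cell by cell, expecting it to be undetectable in most IBA1-positive mutant cells. That fraction doesn't have to equal the one from flow.

Make the full CD11b distribution your main flow readout, and report CD45 beside it.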